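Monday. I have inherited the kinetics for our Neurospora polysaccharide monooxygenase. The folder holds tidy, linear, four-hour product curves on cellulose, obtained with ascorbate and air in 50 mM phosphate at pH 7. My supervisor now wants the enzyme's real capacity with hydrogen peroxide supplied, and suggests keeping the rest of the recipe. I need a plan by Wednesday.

I can't carry the buffer over untested. Those old curves probably tracked slow peroxide generation, which asks very little of copper reduction. Even a tenfold slowdown, which phosphate causes in certain LPMOs, could have passed unnoticed. With peroxide supplied, phosphate might also kill the enzyme sooner. The evidence is narrow, so I need answers for this protein.

I'll set up phosphate, MOPS and Bis-Tris at the same pH and temperature, starting with 100 µM ascorbate and 50 µM peroxide.

Is it equally fast at first? I'll quench early samples, diluting the enzyme until I get a clean slope.

Does it last equally long? I'll follow each reaction to its plateau and check for remaining peroxide. If new enzyme restarts consumption, that points to inactivation.

Is it reduced equally quickly? Matching slopes won't tell me, since each reduction buys about twenty cuts. I'll book anaerobic stopped-flow fluorescence and compare slopes of observed rate constant against ascorbate. I expect slower reduction to matter only when re-reduction can't keep up, so I'll also lower ascorbate and cellulose separately.

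Each buffer gets three separate entries in my report.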